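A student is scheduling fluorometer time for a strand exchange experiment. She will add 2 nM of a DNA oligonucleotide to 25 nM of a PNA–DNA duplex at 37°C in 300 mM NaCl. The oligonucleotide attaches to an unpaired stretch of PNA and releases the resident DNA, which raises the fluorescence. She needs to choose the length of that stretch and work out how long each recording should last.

Excess duplex, at concentration R, consumes input as exp(−kRt), so 90% completion takes 2.3/(kR). Borrowing the all-DNA value, 10⁶ M⁻¹s⁻¹ with six unpaired bases, predicts 90 seconds.

Displacement from PNA is much slower, probably because strong PNA–DNA pairs must break. Its rate keeps climbing through ten unpaired bases and only then approaches 10⁵ M⁻¹s⁻¹. She should therefore use all ten. Substitution gives 15 minutes at best, or about 50 minutes with a planning value of 3 × 10⁴. Because sequences differ, she should record for two hours initially and adjust from that trace.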